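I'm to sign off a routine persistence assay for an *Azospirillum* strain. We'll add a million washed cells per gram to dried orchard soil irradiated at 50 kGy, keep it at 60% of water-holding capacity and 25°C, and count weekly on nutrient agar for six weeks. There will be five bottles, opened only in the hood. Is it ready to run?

Nothing here measures the background that the treatment is supposed to erase. Suppression often leaves a little activity, and time can turn a little into a lot. Yeast that secrete a protein strongly can darken a blot even uninduced, probably because a trickle collects for hours and the detection amplifies it.

Here the trickle would be radiation survivors, with six moist weeks to multiply. The hood can't exclude what's already inside. If our strain declines while they rise, I could call a dying population persistent.

It isn't ready, then. Dried soil can hold live *Deinococcus* after a dose this high, so colonies aren't ours by default. I'll have the batch rewetted, incubated and plated first. If anything grows, we'll autoclave moist 50 g portions in their final bottles, 20 minutes at 123°C, and test again. I'm also adding three uninoculated bottles, plated every week including the last, with plates kept at least seven days, and strain-specific PCR on each colony type.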